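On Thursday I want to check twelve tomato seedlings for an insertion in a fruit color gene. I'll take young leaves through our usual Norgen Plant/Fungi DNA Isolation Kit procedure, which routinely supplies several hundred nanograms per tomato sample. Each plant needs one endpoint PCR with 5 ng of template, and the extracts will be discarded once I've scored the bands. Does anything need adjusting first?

Your usual procedure will do the job. The adjustment I would consider with this kit concerns lysis temperature: young tomato leaves yield roughly 50% more DNA after 10 minutes at about 25°C than after the standard 65°C incubation. That matters when tissue is scarce, when a sequencing library has a demanding input requirement, or when a stock must cover many assays.

You need just 5 ng from a preparation that supplies hundreds, and you aren't keeping the remainder. Even several repeat reactions would use only a small share, so additional DNA would have no effect on your genotype calls.

Grind the leaves frozen, lyse at 65°C for 10 minutes, and finish the column purification in your normal way. Dilute a little of each eluate so that you can pipette 5 ng accurately. Run the PCR with a no-template control and DNA of known genotypes, then score the band sizes against those controls. Go ahead on Thursday with the extraction protocol you already have.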